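Dear Mara,

It is tempting to declare protein export slow when several fluorescent cargoes arrive late in starved cells. But if biotin frees them all from the same tether, the delay might lie in release. Adding cargoes merely repeats the doubtful step, and only a different method can test it. Now consider your plan.

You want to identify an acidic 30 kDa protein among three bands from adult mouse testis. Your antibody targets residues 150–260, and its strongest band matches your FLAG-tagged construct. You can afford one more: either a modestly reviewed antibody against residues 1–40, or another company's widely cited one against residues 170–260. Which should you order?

The popular antibody reuses your present recognition region, so agreement could simply be one error made twice. That region is your tether, and a protein mimicking it could have you studying the wrong band with growing confidence.

Order the one against residues 1–40. Overlapping antibodies can probably share a strong off-target, whoever sells them. Tags can also slow a protein more than their mass suggests, so your target may be a fainter band below the FLAG construct. Run an untagged construct and empty vector alongside it, then test all three bands in equally loaded control and verified knockdown cells. Accept the one that fades with both antibodies and fits the untagged position.

Best wishes for the blots.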